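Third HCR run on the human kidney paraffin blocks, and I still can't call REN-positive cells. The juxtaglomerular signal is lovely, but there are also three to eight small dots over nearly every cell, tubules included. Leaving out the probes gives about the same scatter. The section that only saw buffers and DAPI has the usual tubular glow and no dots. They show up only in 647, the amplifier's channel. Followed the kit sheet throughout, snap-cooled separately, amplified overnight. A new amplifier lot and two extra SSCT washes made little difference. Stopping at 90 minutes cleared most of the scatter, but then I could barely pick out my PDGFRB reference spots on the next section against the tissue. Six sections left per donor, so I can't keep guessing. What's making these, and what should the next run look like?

Most likely, excess hairpins are sticking or polymerizing without probe. Try 6 nM of each instead of the kit's 60 nM, still overnight, since stopping early also dims real spots.

1. Photobleach before hybridization under a bright white LED for a few hours in cold, RNase-free PBS, so dimmer spots stand out.
2. Pre-amplify for an hour. For 6 nM, use 1 µL of each snap-cooled 3 µM hairpin per 500 µL.
3. The best concentration may differ in kidney, so pilot 6, 20 and 60 nM on spare tissue, each with a PDGFRB section and a no-probe neighbor.
4. Image identically and take the lowest concentration that preserves PDGFRB detection. If dots persist, try three to five hours, then another amplifier with matching probes.

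Call REN by clustered signal or integrated intensity above the 99th percentile of no-probe cells. With juxtaglomerular signal that strong, this may also rescue your existing images.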